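Dear student,

Someone glancing at empty selection plates might decide that a Bacillus library contains no mutants tolerant of the oxidant diamide. But a dose taken from liquid culture can be tenfold too high for agar, probably because cells in broth exhaust the chemical together, while lone cells face a continual supply. A number that works in one setting has that setting built into it. With that in mind, consider your plan.

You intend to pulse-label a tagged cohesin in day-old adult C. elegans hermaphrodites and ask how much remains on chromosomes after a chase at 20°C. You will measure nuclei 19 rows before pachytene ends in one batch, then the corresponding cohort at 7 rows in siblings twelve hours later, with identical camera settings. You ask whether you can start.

Your schedule also rests on a figure from another setting, so it will credit your nuclei with behavior they may not share. One row per hour is your broth dose, obtained by averaging from meiotic entry onward, and later pachytene is your agar. After twelve hours your cohort will only have reached about row 10. Row 7 will hold nuclei labeled at a later stage, and any difference in their starting signal would be mistaken for turnover.

Lengthen the chase first. Nuclei manage about 1.2 rows per hour as they leave the transition zone, but only 0.79 over your first seven rows and 0.57 over your last five. That comes to nearly 18 hours, half again what you allowed. Better still, photoconvert a three-row band of Dendra2-H2B in each region, follow at least five gonads apiece for ten hours under your labeling conditions, and set the chase from those speeds.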